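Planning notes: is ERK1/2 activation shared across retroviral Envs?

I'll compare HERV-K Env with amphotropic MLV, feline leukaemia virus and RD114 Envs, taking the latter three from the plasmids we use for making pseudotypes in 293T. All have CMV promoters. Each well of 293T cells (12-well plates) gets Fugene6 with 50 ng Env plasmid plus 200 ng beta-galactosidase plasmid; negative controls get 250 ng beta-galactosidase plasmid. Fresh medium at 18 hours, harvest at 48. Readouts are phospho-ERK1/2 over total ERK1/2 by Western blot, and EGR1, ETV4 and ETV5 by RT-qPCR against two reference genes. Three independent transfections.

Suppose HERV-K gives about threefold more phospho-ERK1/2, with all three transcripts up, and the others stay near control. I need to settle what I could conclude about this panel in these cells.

My conclusion would rest on three negatives, so I first need to ask whether those Envs get a fair test. A plasmid that made no functional protein would look just like an Env that doesn't signal. Transient expression relies on the promoter working in the host, and on the host folding, cleaving and exporting the protein. These plasmids already make pseudotypes in 293T, which requires all of those steps in this very line. Using 50 ng will give less protein than a production transfection, but CMV is strong in these cells and HERV-K gets the same dose. Levels could differ severalfold, which limits any ranking of potency per molecule, but three established plasmids all being effectively silent is unlikely.

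I also wonder whether pseudotyping relies on something I'm leaving out. These gammaretroviral Envs normally become fully fusogenic when the viral protease removes the R peptide from the cytoplasmic tail, and I have no Gag-Pol here. However, they reach the surface and can bind receptor without that cleavage, and the uncleaved form is the one a producing cell mostly carries. That suits a question about Env expression, and it limits syncytia that could cause stress signalling. Some pseudotyping constructs, particularly RD114, have substituted tails, so I'll read the maps and name any such variant accurately.

With threefold more phospho-ERK1/2 and all three downstream transcripts raised, I could conclude that HERV-K Env activates the ERK1/2 pathway in 293T cells, and that the amphotropic MLV, FeLV and RD114 constructs do not appreciably do so at this dose at 48 hours. Activation is therefore not shared across this panel, and is not a general consequence of expressing a retroviral Env. I wouldn't call it unique to HERV-K, since it is betaretrovirus-like and all three comparators have gammaretroviral-type Envs, but the comparison stands as planned.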